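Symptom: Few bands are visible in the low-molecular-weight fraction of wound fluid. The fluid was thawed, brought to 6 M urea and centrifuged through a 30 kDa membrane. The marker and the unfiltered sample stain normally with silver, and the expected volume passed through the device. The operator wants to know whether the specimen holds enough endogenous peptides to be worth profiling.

The usual response is to call the specimen peptide-poor, but urea alone gives poor recovery even from rich fluid. Sending that filtrate for mass spectrometry carries the loss forward.

Return to the original fluid and prepare three aliquots in 6 M urea: one unchanged, one with 0.05% RapiGest and one with 0.1% trifluoroacetic acid, all as final concentrations. Leave them for 30 minutes at room temperature, filter, and stain adjacent lanes. Extra bands with either additive show that extraction was limiting. Adopt the buffer that yields the most unique peptides by LC-MS/MS.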